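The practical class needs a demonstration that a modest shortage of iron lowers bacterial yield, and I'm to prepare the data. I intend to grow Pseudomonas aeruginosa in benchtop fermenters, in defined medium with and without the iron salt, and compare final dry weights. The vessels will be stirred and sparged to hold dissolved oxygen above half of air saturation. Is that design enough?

Leaving iron out can mislead during anaerobic growth on nitrate. There, one strain at least nearly stops growing with hardly any PrrF induction, while calprotectin in replete medium allows growth and induces it strongly. Since labs don't all agree, I'd compare PrrF under both treatments for anoxic expression work.

These fermenters stay oxygenated, though, so that near-arrest should be absent or much weaker, and yield is all I'm demonstrating. I'll omit the iron salt, run three matched pairs, and weigh the washed, dried cells from equal volumes.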